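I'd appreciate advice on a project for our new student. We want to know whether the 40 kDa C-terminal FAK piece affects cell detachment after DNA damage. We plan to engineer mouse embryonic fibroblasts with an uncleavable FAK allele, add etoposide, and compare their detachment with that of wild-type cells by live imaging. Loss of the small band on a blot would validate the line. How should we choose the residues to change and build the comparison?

Hold off on the allele, because it would leave your small protein in place. In these cells etoposide induces FRNK, which matches FAK's C-terminus but is translated from its own transcript. Falling FAK and active caspase 3 merely make it resemble a cleavage product. Unchanged detachment in your mutant would therefore say nothing about its function.

Have the student settle the source first. Treat Fak exon 15 knockout fibroblasts, which lack FAK but retain the internal transcription unit, with 20 µM etoposide and blot at 24 hours. A band there cannot derive from FAK. In wild-type cells, compare untreated, etoposide and etoposide plus QVD-OPh samples, confirming caspase inhibition. Expect the band to persist and RT-PCR to show induction of FRNK's unique noncoding exon.

Then make the line your question needs by deleting the Frnk-specific noncoding region. Check that the band is completely absent after treatment and that FAK matches identically treated wild-type cells. This both confirms the identity and removes the small protein selectively. Use that line and its wild-type counterpart for the detachment imaging.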